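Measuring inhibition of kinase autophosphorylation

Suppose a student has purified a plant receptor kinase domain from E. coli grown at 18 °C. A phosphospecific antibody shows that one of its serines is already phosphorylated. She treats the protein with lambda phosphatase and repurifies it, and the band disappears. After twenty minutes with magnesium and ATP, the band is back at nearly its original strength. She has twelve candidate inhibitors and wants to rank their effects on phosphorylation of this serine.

Such data arise because an active kinase meets ATP inside the bacterium and often modifies itself before harvest. Phosphatase erases that history, and a fresh incubation reveals what the folded enzyme can still do.

Some sites cannot be refilled. Ser97 of DYRK1A is phosphorylated once during folding, and the stripped mature protein regains essentially none of it. Assaying that site calls for an activation-loop phosphomimetic, Y319E or Y319D, expressed at about 6 °C. The student's band, however, returns within twenty minutes. Her mature kinase readily performs the reaction, so she needs neither a mutant nor colder cultures and can follow the ordinary procedure.

1. Dephosphorylate one batch of wild-type protein and remove the phosphatase, which would otherwise oppose the reaction.
2. Run a short time course with ATP and choose a time at which the signal is still rising linearly. Twenty minutes is probably too long, since recovery is almost complete by then.
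3. Preincubate equal amounts of kinase with a dilution series of each compound, holding DMSO constant. Include vehicle and no-ATP controls.
4. Start every reaction with the same ATP concentration, because the apparent potency of a competitive inhibitor depends on it. Stop with SDS sample buffer at the chosen time.
5. Blot for the phosphoserine and for total kinase. Keep both signals within the detector's linear range, and correct for loading.
6. Calculate relative activity as (compound signal − no-ATP signal)/(vehicle signal − no-ATP signal).
7. Fit a four-parameter logistic curve for each compound, repeat the titrations independently, and rank the IC50 values.

The ranking can be read directly as inhibition of the mature enzyme's autophosphorylation at the stated ATP concentration.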